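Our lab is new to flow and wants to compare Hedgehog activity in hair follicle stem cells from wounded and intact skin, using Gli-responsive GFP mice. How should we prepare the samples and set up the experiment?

I'd compare wound-edge and distant skin from the same mice, starting with five or six. Wound at seven to eight weeks, during telogen, because anagen raises Hedgehog activity.

Around day 7, collect a 2 to 3 mm rim. Scrape off fat, float dermis-down on 0.25% trypsin at 37°C for 45 to 60 minutes, scrape cells into cold buffer with serum, and filter at 40 µm.

Gate DAPI-negative singlets, then CD45-negative, Sca-1-negative, CD34-positive, integrin alpha-6-high cells. Bring single-stain, fluorescence-minus-one and GFP-negative littermate controls, and compare GFP percentage and median intensity per mouse. Sort some for Gli1 and Ptch1 qPCR, as GFP can miss weak activity.

Practise with your flow core first, using anagen skin as a positive control. Keep tissue for sections too, since cells leaving the bulge can lose CD34. If responding cells leave, your GFP percentage could fall without signalling falling.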